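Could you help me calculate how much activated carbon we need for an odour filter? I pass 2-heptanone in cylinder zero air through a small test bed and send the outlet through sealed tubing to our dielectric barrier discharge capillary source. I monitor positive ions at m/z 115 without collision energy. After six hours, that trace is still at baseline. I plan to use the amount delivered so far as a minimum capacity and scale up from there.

That calculation could overstate capacity and undersize your filter, because the ketone may already be passing through unseen. In very dry air, m/z 29, probably N₂H⁺, can protonate it with over 300 kJ/mol to spare, turning almost all of 115 into fragments such as 45 and 55. Instruments may differ, so bypass the bed and look for those ions. Then add water-bubbled air downstream of the carbon, making up about three quarters of the inlet flow. Wait at least eight minutes, calibrate 115 at constant humidity, and repeat with fresh carbon, correcting for dilution.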